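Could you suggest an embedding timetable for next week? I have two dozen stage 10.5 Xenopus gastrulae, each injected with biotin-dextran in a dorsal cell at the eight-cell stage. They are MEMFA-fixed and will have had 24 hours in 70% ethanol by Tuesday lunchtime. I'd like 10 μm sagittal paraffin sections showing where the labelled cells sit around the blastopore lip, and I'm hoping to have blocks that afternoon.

Aim for Wednesday morning, because these embryos should spend the night in xylene.

On Tuesday, start an hour of absolute ethanol at 4 pm, followed by an hour of absolute isopropanol. Transfer to pure xylene at 6 pm. At 8 am, within the 12–16 hour window, begin one hour in 65°C paraffin, then embed.

A quick clearing follows the usual advice about brittleness, but yolky gastrulae reportedly section better after a long one, perhaps because wax cannot displace lingering alcohol. This rests on limited experience, so check that spare siblings cut intact.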